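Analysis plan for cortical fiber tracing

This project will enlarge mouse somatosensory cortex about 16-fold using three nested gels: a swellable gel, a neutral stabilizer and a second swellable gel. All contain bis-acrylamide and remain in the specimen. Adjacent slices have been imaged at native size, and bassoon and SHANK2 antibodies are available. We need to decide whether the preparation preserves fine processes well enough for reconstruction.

The main comparison will be between adjacent slices prepared with and without vinyl quenching. Direct recasting lets half-reacted bis in one network bond to the next, potentially distorting the fibers we hope to trace. Washing cannot extract these tethered groups. Because the benefit of consuming them is not well quantified, we will hold fixation, anchoring and gel recipes constant.

Treated slices will be quenched twice, after the first expansion and after stabilization. Each treatment will use 0.2% ammonium persulfate plus 0.2% TEMED in water without monomer, gently agitated at 37 °C for 2.5 hours. Water washes will follow, lasting 30 minutes at 37 °C and 30 minutes at room temperature. Label brightness will be checked across the second treatment.

Landmarks will provide R, the expansion retained when the last gel sets, and S, the swelling afterward. Total expansion is R × S. Shrinkage in monomer will suggest weak stabilization, while low S will suggest linked networks, excess cross-linker or poor acrylate.

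We will score residual distortion and fiber continuity after registration. Bassoon-to-SHANK2 distance divided by R × S should be near 150 nm.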